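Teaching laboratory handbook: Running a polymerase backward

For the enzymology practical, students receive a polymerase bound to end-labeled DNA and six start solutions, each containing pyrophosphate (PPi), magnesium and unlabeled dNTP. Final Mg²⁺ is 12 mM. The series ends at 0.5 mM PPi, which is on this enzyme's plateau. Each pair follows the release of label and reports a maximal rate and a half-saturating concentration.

Normally one premixes PPi with magnesium, a habit that fails above roughly 5 mM PPi because the salt precipitates in about 30 seconds. This series saturates at a tenth of that concentration, so proceed normally.

1. Start reactions with the supplied mixtures, since their PPi stays dissolved.
2. Sample until release levels off, because an exponential fit needs a defined endpoint.
3. Fit the resulting rates directly to k = kmax[PPi]/(Kd,app + [PPi]), because magnesium remains in ample excess in every tube.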